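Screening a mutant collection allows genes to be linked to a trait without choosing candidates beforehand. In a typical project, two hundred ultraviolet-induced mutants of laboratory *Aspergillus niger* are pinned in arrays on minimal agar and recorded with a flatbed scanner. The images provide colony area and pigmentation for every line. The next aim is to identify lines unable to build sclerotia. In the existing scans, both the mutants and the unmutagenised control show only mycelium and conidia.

A screen for loss of a structure requires a control that makes it. Laboratory *A. niger* rarely if ever does so on standard agar, and rescanning the arrays cannot distinguish defective lines. Sclerotia become plentiful, however, on malt extract agar containing 1% (v/v) Triton X-100. Dedicated plates are necessary because the detergent is ineffective in minimal and complete media.

Plate each line as 25–100 dispersed conidia per 9 cm dish, with a matching dish lacking detergent. Work in manageable batches, each including the parent on the same preparation of medium. After six days at 30°C under unchanging lighting, count sclerotia at the edges of isolated colonies and express the result per colony. Verify scanner counts with a stereomicroscope. Pinned arrays would need their own validation against spread plates.

Retain a candidate when it grows adequately on Triton yet remains bare on day 14 while the parent responds. Stunted lines may simply be detergent-sensitive. Since induction fluctuates, confirm candidates in about three independent runs and describe them as defective in Triton-induced sclerotium formation.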